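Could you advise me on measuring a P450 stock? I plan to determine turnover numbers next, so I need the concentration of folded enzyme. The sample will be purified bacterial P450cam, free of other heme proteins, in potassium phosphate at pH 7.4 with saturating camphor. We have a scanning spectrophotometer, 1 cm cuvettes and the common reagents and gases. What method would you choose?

People usually ask first about interference from other heme proteins, but your sample will have none. I would look instead at what the standard CO difference assay demands: the enzyme must be chemically converted before it shows up. Such assays undercount if some perfectly good molecules resist conversion.

That happens with the steroid hydroxylase CYP11B1. Dithionite leaves part of it unreduced even with saturating substrate, so its concentration reads low and its turnover high. It needs 5 mM Cymal-5 in place of substrate, or a reading of the substrate-saturated ferric enzyme at 393 nm.

The error requires an unreduced fraction, however, and you have camphor-bound P450cam, which dithionite reduces fully and which forms a stable CO complex. Use the ordinary assay. Dilute to about 1 µM, add a few grains of fresh dithionite and record a baseline. Bubble CO gently in a hood and scan until the peak is maximal. Your stock in µM is (ΔA450 − ΔA490) × dilution factor / 0.091.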